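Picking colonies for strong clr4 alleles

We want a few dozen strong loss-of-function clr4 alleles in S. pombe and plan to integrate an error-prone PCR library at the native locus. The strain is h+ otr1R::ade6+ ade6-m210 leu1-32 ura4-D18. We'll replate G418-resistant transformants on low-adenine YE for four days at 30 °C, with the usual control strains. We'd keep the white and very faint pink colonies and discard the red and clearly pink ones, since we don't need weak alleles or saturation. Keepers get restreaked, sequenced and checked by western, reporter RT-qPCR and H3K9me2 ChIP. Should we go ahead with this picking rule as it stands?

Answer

The main thing to ask is how faithfully colour follows Clr4 activity. Less activity means less H3K9 methylation at otr1R, more Ade6 and less red pigment. That last step levels off, because once cells make enough Ade6 to clear the intermediate, further derepression cannot make them whiter. Some partial alleles will therefore look like nulls. This would spoil a ranking by colour, but the strong alleles still land among your keepers, and H3K9me2 ChIP will separate them afterwards.

Could a strong allele land in the discards instead? It might if the old silent state lingered, but methylation is diluted and removed within several divisions without working Clr4. G418 selection followed by replating allows many more than that. Nor should ade6-m210 keep a derepressed colony red, since it is recessive to the expressed wild-type copy. Any slight tint from the reporter's position is covered by keeping very faint pinks, and your clr4 deletion control shows the shade to expect on those plates.

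Whites can also arise for uninteresting reasons, such as an unrelated silencing mutation or conversion of m210 to wild type. Those should be rare beside hits in a deliberately mutagenized gene. Stops, frameshifts and unstable proteins will be much commoner, but they are real loss-of-function alleles, and sequencing plus the western will identify them if you prefer stable missense proteins.

Finally, replating can skew representation, since clr4 mutants missegregate chromosomes more often but have an advantage when adenine is scarce. It can also give you siblings. Both would matter if you were estimating allele frequencies or trying to saturate the gene. You only need a few dozen, nulls grow well enough to form ordinary colonies, and duplicates will show up in the sequences.

So yes, go ahead with the rule as written. I'm confident that what you throw away will be mostly functional or weak alleles, and your planned characterization already deals with the passengers you keep.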